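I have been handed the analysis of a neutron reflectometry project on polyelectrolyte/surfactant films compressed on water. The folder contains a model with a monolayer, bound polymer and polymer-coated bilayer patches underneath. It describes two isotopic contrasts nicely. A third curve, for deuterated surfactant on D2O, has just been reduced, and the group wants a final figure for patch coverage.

I cannot assume there is only one figure. Coverage may depend on isotopic composition, so two agreeing contrasts could give substantial patches while this third shows none. I'll first simulate it without the bilayer and its underlying polymer, retaining the monolayer's bound polymer. Then I'll share the monolayer parameters and patch thicknesses, fitting both patch volume fractions per contrast and allowing zero. Unless that clearly beats tying everything, they stay tied. Since deuterated bilayers barely show against D2O, zero would mean "none resolved", which I'd check with repeat films and ellipsometry.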